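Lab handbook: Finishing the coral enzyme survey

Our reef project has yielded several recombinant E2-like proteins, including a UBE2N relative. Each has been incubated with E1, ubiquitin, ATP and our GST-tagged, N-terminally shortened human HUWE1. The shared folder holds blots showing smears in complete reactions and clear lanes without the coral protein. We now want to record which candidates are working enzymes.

The shortened HUWE1 matters here, because limited evidence indicates that it can smear even with an unchargeable E2-like protein.

1. Charge each candidate without ligase or partners, and compare nonreduced and reduced samples, because a reducible adduct demonstrates loading.
2. Run its folded catalytic Cys-to-Ala version at equal concentration with HUWE1, because this removes chemistry while retaining protein.
3. Record transfer only with both loading and cysteine dependence, since omission proves neither.
4. Assay the UBE2N relative with and without its variant partner, inspecting monoubiquitination and free chains, because activity need not produce smears.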